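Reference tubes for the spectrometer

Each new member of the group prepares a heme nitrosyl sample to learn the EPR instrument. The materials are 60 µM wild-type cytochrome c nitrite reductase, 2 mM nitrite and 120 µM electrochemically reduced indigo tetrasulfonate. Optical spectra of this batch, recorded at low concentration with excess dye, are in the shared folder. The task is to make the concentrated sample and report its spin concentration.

Scaling up causes trouble when a nitrosyl keeps losing NO and the limited reductant is spent replacing it. Some active-site variants behave this way and also form the complex slowly, so they need excess NO donor and a long incubation. This batch is wild type, which forms a stable nitrosyl within seconds. Prepare it directly.

1. Make all solutions anaerobic, using 50 mM HEPES at pH 7, because oxygen consumes the reduced dye.
2. Combine enzyme, nitrite and dye at the stated concentrations. Two equivalents of dye suffice because the product does not need continual rebuilding.
3. Mix thoroughly, transfer to an EPR tube, cap and freeze anaerobically. Formation finishes during handling, so neither an NO donor nor an extended wait is needed.
4. Record the spectrum near 100 K, where the other hemes relax too quickly to contribute. Use nonsaturating power so that the area tracks concentration.
5. Measure Cu-EDTA under matching, nonsaturating conditions. Multiply its concentration by the ratio of the sample's double integral to the standard's, and report that value.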